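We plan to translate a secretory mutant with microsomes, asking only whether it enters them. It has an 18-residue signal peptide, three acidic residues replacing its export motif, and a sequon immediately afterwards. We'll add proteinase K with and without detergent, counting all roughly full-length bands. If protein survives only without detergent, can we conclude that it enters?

Intrinsic protease resistance is the usual worry, but digestion in detergent excludes it.

Your substitution also touches a region with several jobs, where collateral damage can be mistaken for the intended effect. Stripping lipids from brain tissue similarly causes swelling, probably exaggerating their contribution to MRI contrast. Here, acidic residues before the sequon can prevent glycosylation despite normal cleavage, lowering the band 2–3 kDa. Findings differ among labs, so anyone interpreting mobility or export should check with matched standards and Endo H.

You, however, are scoring protection, which the membrane provides with or without a glycan, and you count either form. Run the assay as planned. Survival that detergent abolishes would show that the mutant enters the microsomes.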